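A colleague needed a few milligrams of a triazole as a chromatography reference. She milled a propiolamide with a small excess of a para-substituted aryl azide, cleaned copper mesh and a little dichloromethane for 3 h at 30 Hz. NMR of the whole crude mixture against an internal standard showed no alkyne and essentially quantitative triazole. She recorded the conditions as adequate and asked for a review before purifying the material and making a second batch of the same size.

The yield from a short run on copper mesh alone is a lower bound on what the mesh can achieve. That matters when a bulky pair leaves much of its alkyne unreacted. One equivalent of sodium ascorbate and 6–8 h of milling can then improve the outcome severalfold, even though the copper starts as metal.

Here the limiting alkyne is gone, and the internal standard accounts for it as triazole. The mesh evidently supplied enough active copper within 3 h, as it may with less hindered partners. Neither a reductant nor extra milling has anything left to convert, so her reading is correct.

She should rinse the material out with dichloromethane, wash with 1 M HCl, water and brine, then dry, concentrate and chromatograph it to remove the excess azide and the standard. She should report the isolated yield separately from the NMR yield and confirm purity before using the compound as a reference. The second batch can follow the same procedure, with the usual checks that the azide is stable to milling and free of sodium azide.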